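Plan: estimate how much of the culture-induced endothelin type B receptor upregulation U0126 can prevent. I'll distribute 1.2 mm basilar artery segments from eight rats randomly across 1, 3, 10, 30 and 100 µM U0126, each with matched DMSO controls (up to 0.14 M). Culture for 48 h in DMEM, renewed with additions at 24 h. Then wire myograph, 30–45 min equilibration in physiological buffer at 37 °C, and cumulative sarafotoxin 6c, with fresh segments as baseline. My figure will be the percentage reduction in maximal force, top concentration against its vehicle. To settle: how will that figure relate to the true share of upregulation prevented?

I need force to differ between these segments only because their ETB upregulation differs. The top vehicle is about 1% DMSO, which could affect the tissue, but matching should largely cancel that. Fresh segments should barely contract to sarafotoxin, so the baseline correction is small too.

What doesn't cancel is U0126 still present during the assay. I will have soaked the tissue for two days in a lipophilic inhibitor at roughly a hundred times the concentration that appreciably inhibits cellular MEK. It binds reversibly and the wall is thin, so much will leave during equilibration. Yet just 1% of the original exposure is 1 µM, and MEK/ERK signalling contributes to endothelin receptor contraction itself. Carryover could therefore weaken the response of receptors that were upregulated normally.

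General loss of contractility doesn't cancel either. Two days at 100 µM without serum risks off-target metabolic effects and suppresses survival signalling, and raw force cannot distinguish this from having fewer receptors. For illustration, if true prevention were 60% and the remaining response were halved, I would report 80%. Receptor reserve could pull the other way, but it offers little protection once the response is well below its ceiling, as I expect here.

So I expect my figure to overstate the share prevented, although the gap will be small if prevention is already nearly complete. Its size needs testing. I would normalise to each segment's potassium contraction, checking absolute potassium force too, and give some vehicle-cultured segments 100 µM U0126 for only the final hour, followed by identical washout. That tests for acute suppression, which potassium could miss. I would then use the lowest concentration giving a plateau effect while passing both checks, and measure smooth muscle ETB protein before calling the result a share of upregulation.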